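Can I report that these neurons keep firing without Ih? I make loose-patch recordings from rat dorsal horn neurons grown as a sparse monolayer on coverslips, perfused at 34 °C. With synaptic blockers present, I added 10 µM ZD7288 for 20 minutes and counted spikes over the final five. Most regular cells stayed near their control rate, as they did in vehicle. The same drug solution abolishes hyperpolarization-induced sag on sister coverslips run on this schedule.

Yes, your reading is reasonable, and you can analyze the recordings as they are.

A negative result at 20 minutes becomes misleading when the drug has yet to block the current. That is a real risk for neurons buried in thick adult slices at room temperature, where this concentration can require 70–90 minutes, probably in part because it penetrates tissue slowly. Cells that need Ih can go on firing through the partial block.

Your neurons form a warm monolayer in direct contact with the bath, so there is no overlying tissue to cross. The loss of sag on the same schedule also indicates that the drug has acted by the time you count. You have no reason to extend the application to an hour and a half.

Divide each cell's final rate by its rate in synaptic blockers alone, call it inhibited if the ratio is 0.2 or less, and show the vehicle results alongside. Report that most regular cells did not require Ih to sustain firing under your culture conditions.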